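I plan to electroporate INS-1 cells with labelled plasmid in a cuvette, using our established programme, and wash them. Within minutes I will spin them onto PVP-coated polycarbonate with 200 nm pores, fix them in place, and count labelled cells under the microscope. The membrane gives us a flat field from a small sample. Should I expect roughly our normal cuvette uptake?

Cells freshly spun onto nanopores do call to mind a known difficulty. Newly arrived cells may lie on a surface without gripping it, and anything driven up through the pores then enters poorly, probably for lack of a seal. When INS-1 cells are pulsed that way, PVP-coated polycarbonate delivers very little plasmid and an alumina coating delivers much more.

For that to matter, though, the pores must be the route of delivery. Your cells receive their pulse in suspension, and the free plasmid is washed off before they meet the membrane. It serves only to collect them, so no seal is needed.

Yes, expect about your normal uptake. Keep the PVP-coated membranes, and spin, fix and count as you have planned.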